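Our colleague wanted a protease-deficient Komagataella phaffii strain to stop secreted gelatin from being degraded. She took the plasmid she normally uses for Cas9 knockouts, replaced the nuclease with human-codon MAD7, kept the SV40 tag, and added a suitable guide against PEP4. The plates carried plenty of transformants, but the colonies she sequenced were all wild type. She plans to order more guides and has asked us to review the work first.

Replace the SV40 nuclear localization signal with the one from K. phaffii Set7, fused to MAD7's C terminus, before buying guides. SV40 serves Cas9 well in this yeast but usually leaves MAD7 almost inactive, so even good guides can fail. Choose the coding sequence together with the signal, because human optimizations carrying Set7 can edit anywhere from a minority of colonies to most. Copy a version validated with Set7 exactly, or compare several. The evidence is narrow, so confirm the rebuilt plasmid by disrupting GUT1 and scoring poor glycerol growth before returning to PEP4.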